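A protein engineer who finds the same mutation in every winning clone naturally assumes that it helps. But a stray variant can take over a library before selection, possibly during amplification or cloning. The apparently separate winners are then cousins, all carrying one useless inheritance.

A cell biologist may feel equally sure when several fluorescent cargoes travel slowly through starved cells. Yet if each must first be freed from the same tether, slow release could explain every delay. In both fields, what looks like many pieces of evidence may be one piece counted repeatedly.

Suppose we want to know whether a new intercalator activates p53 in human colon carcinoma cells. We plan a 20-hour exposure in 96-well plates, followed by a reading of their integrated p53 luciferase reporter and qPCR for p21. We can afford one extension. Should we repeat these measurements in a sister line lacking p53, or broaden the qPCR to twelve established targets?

Ask what the twelve would have in common, because a disturbance there could move them all. The genes are our cargoes, and their tether is chromatin. Intercalators that destabilize nucleosomes, doxorubicin included, can switch on an integrated reporter with no p53 present. At least one does so to native targets too, probably because polymerase waits at their loosely packed promoters. Twelve positives could be as closely related as those winning clones, and we would credit p53 too confidently. Findings vary between labs, so we must test our own compound.

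Take the first option, since qPCR agreeing with a reporter cannot establish p53 activation. Use pooled knockout clones matched to the parent. Give both lines bleomycin as a control: it breaks DNA while sparing nucleosomes, and should activate only the parent's reporter. Normalize to cell number, and call the intercalator's response p53-dependent if knockout abolishes it.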